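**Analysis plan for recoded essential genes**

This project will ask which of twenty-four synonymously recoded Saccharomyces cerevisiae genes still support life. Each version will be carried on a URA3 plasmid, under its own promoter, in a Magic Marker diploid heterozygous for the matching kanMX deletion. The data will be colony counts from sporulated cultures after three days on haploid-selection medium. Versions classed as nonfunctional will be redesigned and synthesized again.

Before redesign, plating negatives will go to tetrad dissection in ordinary heterozygotes. With another expression setup, plating can miss about a third of true rescues, even partial or native-gene ones, which warrants the precaution here. Because laboratories get differing results, we will first run both assays on a few negatives, with empty-vector and unmodified-gene controls. Spores that carry the deletion (G418-resistant) and require the plasmid (5-FOA-sensitive) will count, including small or third survivors. If the assays agree and the unmodified genes pass, we will dissect only important negatives. Otherwise, we will dissect each one.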